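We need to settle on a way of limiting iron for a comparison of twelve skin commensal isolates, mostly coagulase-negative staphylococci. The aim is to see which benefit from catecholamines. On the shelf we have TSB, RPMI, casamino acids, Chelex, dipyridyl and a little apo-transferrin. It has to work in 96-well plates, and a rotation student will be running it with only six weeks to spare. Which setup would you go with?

I'd use RPMI with transferrin, because catecholamines help staphylococci mainly by releasing transferrin-bound iron. Load the transferrin to about 30% iron saturation, keeping bicarbonate present. At 100 µg/mL, you need only about 2 mg per plate. Leave out casamino acids if possible: even after Chelex, they may supply catechol-like iron carriers that mask a catecholamine benefit.

Spend the first two weeks titrating transferrin (25 to 400 µg/mL) and confirming that every isolate grows with excess iron. If some won't, add purified amino acids, or one lot of 1% Chelex-treated casamino acids, and retitrate until unaided growth is poor but norepinephrine rescues a known responder. Preculture without transferrin, wash, and inoculate at OD600 0.001 or below. Compare no addition, fresh 50 µM catecholamine and excess iron over 24 to 48 hours, on three separate days. Include cell-free blanks, since catecholamines brown.

If transferrin runs short, buy more or titrate heat-inactivated serum from 0.05 to 10%. Dipyridyl in TSB is cheaper, but needs titrating for each isolate and doesn't test the same mechanism.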